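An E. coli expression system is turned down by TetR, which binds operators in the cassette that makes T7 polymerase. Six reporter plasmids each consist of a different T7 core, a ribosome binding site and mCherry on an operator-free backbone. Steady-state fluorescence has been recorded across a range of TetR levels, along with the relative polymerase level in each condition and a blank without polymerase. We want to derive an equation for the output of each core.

Start from what can occupy the promoter. When a repressor binds at a T7 promoter itself, it adds a competing state and leaves a leak proportional to the drive x = T/K_A, polymerase level over the core's activation constant. Here the reporters have no operator, and TetR only changes T, which was measured. Ordinary activation therefore applies.

Give the empty promoter weight 1 and the active promoter weight x^m. The active fraction is x^m/(1 + x^m). Scaling by the maximum and adding background gives G = β + αx^m/(1 + x^m). Fit shared α, β and m, with one K_A per core.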